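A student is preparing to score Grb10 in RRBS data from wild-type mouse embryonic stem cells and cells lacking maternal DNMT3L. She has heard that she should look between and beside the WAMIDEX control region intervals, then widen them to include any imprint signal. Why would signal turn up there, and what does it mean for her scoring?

**1. What does strict overlap miss?**
In these cells, it misses about half to nearly all hypomethylated CpGs at Grb10 and Zac1, because they sit in gaps and flanks.

**2. Why are they there?**
The catalogue probably splits or truncates one continuous imprinted region. Patchy RRBS coverage may inflate their share by sampling a gap while barely touching the intervals.

**3. How should she score Grb10?**
Revision recovers the hits under either explanation. She should test CpGs genome-wide, merge or extend intervals over adjoining hits falling from about 50% to very low methylation, and score the revised region.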